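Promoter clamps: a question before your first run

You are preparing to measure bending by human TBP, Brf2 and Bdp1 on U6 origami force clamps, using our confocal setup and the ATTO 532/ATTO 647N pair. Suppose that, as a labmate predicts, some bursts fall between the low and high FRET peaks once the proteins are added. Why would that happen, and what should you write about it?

The cause is unsettled, although the circumstances are clear. Extra density appears at E ≈ 0.4–0.5 when these clamps meet TBP, with or without partner factors, and is absent from free promoter duplexes with protein. It could be a construct artefact unrelated to bending. It could also be a partly bent complex that is favoured on origami. You can analyse your run without choosing between them.

1. Record clamps without protein and fit one Gaussian. This locates the unbent state. A clean result does not show that the carrier is neutral, because the density needs protein as well.

2. Record the same labelled promoter as a free duplex, with and without your protein mixture. This is the essential comparison. Density seen on the clamp but missing from the duplex with protein depends on the origami construct.

3. Follow how each population responds before assigning it. In a control with 20 nM TBP alone, bent U6 itself sits near 0.4. It decreases under greater force and moves to high FRET with Brf2, so keep it in the bent count.

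4. Fit normalised protein-containing histograms with unbent, bent and middle Gaussians. A separate middle curve helps keep those bursts from being absorbed into the two states of interest.

5. Test whether one middle area serves throughout. Choose existing replicates with well-separated outer peaks and low to high bent fractions, and fit them with the component absent, fixed and free. Look for a free area constant within replicate error and matching conclusions. Fixing a quantity that actually varies could skew the bent fractions, so report the alternative fits if this test fails.

6. Describe only what the controls support, since none of them identifies a mechanism. When the density is missing from the duplex and steady across your origami conditions, fix its area and report it as an origami-dependent nuisance component with no structural assignment.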